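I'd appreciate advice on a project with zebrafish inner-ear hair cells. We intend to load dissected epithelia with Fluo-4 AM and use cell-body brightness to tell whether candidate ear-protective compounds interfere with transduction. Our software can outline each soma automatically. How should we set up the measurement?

Start with the lower half of each outline. In chick cochlea it loses roughly half its fluorescence when tip links break, whereas the punctate top appears to stay bright, an observation still limited to example cells. A similar zone could make your blockers look weak, but fish may differ.

Load first, then image upper, lower and whole soma before and after 100 µM tubocurarine, at non-saturating gain, alongside a sham. If nothing dims, check loading and transduction. Keep automatic whole-soma outlines if both halves dim equally, and screen with the lower half if it dims more.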